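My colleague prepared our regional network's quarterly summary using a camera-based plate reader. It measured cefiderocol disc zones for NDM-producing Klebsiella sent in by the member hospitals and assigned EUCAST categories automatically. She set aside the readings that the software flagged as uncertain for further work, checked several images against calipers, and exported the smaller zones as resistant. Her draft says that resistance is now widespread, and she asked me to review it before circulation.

The conclusion has to wait. A camera can measure a zone perfectly while the zone itself misleads. With NDM producers, cefiderocol discs can falsely indicate resistance even below the range that the software flags, possibly for most such isolates. She should test both the flagged and the resistant isolates by iron-depleted broth microdilution, then recalculate, counting MICs of ≤2 mg/L as susceptible under the applicable table. Evidence across materials is thin, and those paired results will show how her own plates perform. Until then, she cannot claim that resistance is widespread.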